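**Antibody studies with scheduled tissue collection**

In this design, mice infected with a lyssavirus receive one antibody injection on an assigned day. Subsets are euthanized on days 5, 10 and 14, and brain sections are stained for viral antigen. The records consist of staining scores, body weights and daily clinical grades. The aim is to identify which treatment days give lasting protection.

A brain can be free of antigen while virus still multiplies at the inoculation site. Sections taken by day 14 therefore cannot separate lasting control from delayed disease, even in immunocompetent mice.

1. Reserve a survival cohort for about four months, with humane endpoints. This matters most, because deaths can occur beyond two months.
2. Add collections two to three weeks after dosing and later, because virus can rebound in that window or afterward.
3. Sample the inoculation site and spinal cord alongside the brain, and run quantitative RT-PCR, because staining can miss small burdens.
4. Measure antibody half-life and compute the fraction left as 0.5^(days since dosing/half-life), so that you can relate rebound to exposure.
5. Include treated mice without adaptive immunity. Similar rebound timing in normal mice suggests that host control has failed.
6. Analyze each treatment day separately. Earlier is usually better, but laboratories disagree on timing and durability, so confirm both in your survival cohort and read small differences cautiously.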